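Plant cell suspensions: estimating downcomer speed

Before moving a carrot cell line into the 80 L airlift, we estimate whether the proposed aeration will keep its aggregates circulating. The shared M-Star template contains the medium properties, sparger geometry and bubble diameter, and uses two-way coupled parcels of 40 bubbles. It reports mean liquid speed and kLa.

1. Find the third-law coupling exponent, n, because each parcel exerts 40^n times one bubble's force. The default has been 0.5, which gives about six bubbles' worth and roughly halves liquid speed.
2. Change it to 1, so that all 40 bubbles contribute fully.
3. Check speed directly against a run that tracks bubbles singly. Agreement in kLa is insufficient, since slow circulation retains gas and masks the error.
4. Recheck surface stability before reusing the template at industrial scale, where the full force can overload individual grid cells.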